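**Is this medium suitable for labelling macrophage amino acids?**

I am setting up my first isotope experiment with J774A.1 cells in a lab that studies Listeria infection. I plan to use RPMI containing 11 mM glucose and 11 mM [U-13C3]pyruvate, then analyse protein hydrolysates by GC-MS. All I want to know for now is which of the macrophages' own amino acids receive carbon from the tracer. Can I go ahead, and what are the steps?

**Best answer**

Yes, that medium is suitable. The time to worry about glucose with these cells is when you are tracing glycerol. Listeria-infected J774A.1 cultures given 13C-glycerol with only 2.5 mM glucose show no label in host or bacterial amino acids, so that experiment calls for a brief glucose-free period. Your tracer is pyruvate, which labels J774A.1 amino acids well with equimolar glucose present. Removing glucose would stress the cells needlessly.

You can follow the ordinary procedure.

1. Grow the macrophages in their normal medium, seeding enough flasks for replicate labelled cultures and unlabelled controls.

2. Prepare the labelling medium with 11 mM glucose and 11 mM [U-13C3]pyruvate. Check whether your base medium or supplements already contain unlabelled pyruvate, since this would dilute the tracer.

3. Prepare an otherwise identical control medium with unlabelled pyruvate. These cultures will give you the natural isotope background.

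4. Change the cells into the two media and incubate them for the same period, allowing time for new protein to be made. Leave the glucose in throughout, and check cell health as you normally would.

5. Wash the cells with cold buffered saline to remove medium and serum proteins, then harvest them.

6. Hydrolyse the cell protein in acid, dry the hydrolysate, and derivatise the amino acids using your facility's standard GC-MS procedure. Acid hydrolysis destroys tryptophan and converts glutamine and asparagine to glutamate and aspartate, so each of those pairs is measured together.

7. Correct the mass distributions for natural abundance and calculate the 13C excess of each amino acid. Confirm that the controls come out close to zero.

Report the amino acids enriched above the controls as having received pyruvate carbon, and give both substrate concentrations and the labelling time in your methods. Go ahead with the glucose left in.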